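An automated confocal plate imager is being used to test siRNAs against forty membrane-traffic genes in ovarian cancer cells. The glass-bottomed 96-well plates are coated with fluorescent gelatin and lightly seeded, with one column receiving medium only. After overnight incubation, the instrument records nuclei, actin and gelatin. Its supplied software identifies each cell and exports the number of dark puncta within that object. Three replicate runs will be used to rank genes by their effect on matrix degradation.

The software exports only what falls within a cell object, yet these genes may control what leaves the cell. A knockdown that blocks release of protease-bearing vesicles could sharply reduce puncta on open gelatin and still rank as inactive. Whole-well totals would also mute its effect.

Define a second region by subtracting the filled actin masks from each field. Detect puncta in both regions with one threshold and size limit, validated against blind manual counts so that small puncta are retained. The medium-only column gives the false-spot rate.

Rank genes separately by percentage of degrading cells, internal puncta per degrading cell, and external puncta divided by cell-free area. Check nuclear counts, because an siRNA that kills cells lowers the external score just by leaving fewer secretors. Retest such wells at matched density, and exclude crowded ones.

Slower cells may also leave fewer footprints. Run time-lapse imaging of hits on identically coated plates, where unchanged speed makes reduced travel an unlikely cause. Call a hit secretory only after examining conditioned medium and vesicles and testing protease depletion.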